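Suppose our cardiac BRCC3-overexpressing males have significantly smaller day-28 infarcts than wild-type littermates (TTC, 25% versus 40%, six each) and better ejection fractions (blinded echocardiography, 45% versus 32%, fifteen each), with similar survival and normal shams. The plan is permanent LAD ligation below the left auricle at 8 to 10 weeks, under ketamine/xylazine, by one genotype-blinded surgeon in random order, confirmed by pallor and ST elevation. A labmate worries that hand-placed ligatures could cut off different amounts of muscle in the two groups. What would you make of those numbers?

Your labmate is right that ligature height and coronary branching vary between mice, and pallor and ST elevation confirm ischaemia without measuring its extent. To explain 25% versus 40%, though, the transgenics would need ischaemic territories nearly 40% smaller on average. One blinded surgeon working in random order has no obvious way to produce that systematically, so placement becomes scatter, which your significance test already allows for. An unlucky split is conceivable with six per group, but it would also have to extend across fifteen per group to give a 13-point difference in ejection fraction. Similar survival makes selective loss of badly injured transgenics unlikely, and normal shams argue against a baseline advantage in function.

I'd also consider what TTC measures at day 28. By then the pale tissue is thinned scar and the surviving muscle has hypertrophied, so percentage area reflects remodelling as well as the original injury. That can shift the exact percentages, and measuring scar as a fraction of ventricular circumference on the same slices is an easy check. It is unlikely to overturn a large difference backed by independently measured function. It does matter for wording, because permanent occlusion kills most of the territory at risk, and a smaller late scar can reflect less infarct expansion or better healing as well as border-zone survival.

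I'd take those numbers as good evidence that cardiac BRCC3 overexpression reduces day-28 infarct size and preserves function after permanent ligation in male mice. Ligature variation is an unlikely explanation, and I'd run the plan as it stands. You would need a separate 24-hour cohort with Evans blue and TTC only if you want to claim that BRCC3 reduces initial cell death relative to the area at risk.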